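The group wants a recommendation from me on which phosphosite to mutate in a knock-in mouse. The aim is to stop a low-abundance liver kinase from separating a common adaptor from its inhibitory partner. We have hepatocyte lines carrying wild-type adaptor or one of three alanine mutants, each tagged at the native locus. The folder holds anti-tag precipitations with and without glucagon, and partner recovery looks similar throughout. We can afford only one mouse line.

Before ranking mutants, I need an assay in which the wild type responds. The tag collects adaptor from the entire cell, while the scarce kinase can engage only a sliver of it. Even complete separation within a 1% sliver would leave 99% of the partner band, so these blots cannot choose my site.

I will go after the kinase, using an antibody indifferent to its activation state and several milligrams of lysate per sample. For each line, with and without hormone, I will measure kinase, adaptor and partner in the eluate, checking that the bands exceed IgG background and the inputs are even. In wild type, I am looking for less partner per adaptor with unchanged adaptor per kinase. The mutant worth making is one that still binds the kinase normally but keeps its partner after glucagon. One that loses both bands has a docking defect.

I will also check that a kinase inhibitor blocks the wild-type response. My recommendation must say that none of this shows how much the small bound pool matters to the animal.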